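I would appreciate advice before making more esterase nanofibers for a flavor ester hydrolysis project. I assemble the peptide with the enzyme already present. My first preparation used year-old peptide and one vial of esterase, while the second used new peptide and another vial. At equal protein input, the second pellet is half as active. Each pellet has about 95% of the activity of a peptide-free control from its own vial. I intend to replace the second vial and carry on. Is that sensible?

It is, and your controls support that choice. When old peptide outperforms new, I would ordinarily wonder whether it had partly assembled on the shelf, sparing the enzyme from inhibitory monomer. That would call for preparing the fibers separately and removing soluble peptide before loading. However, it would also show up as poor recovery against the matched control. Both of your pellets retain nearly everything you put in, so the twofold difference was already present in the enzyme stocks.

I would proceed in this order.

1. Measure the replacement esterase's activity per milligram, and review how the weak vial was stored.
2. Dose the next preparation by activity units, keeping the protein concentration near the level that has already worked.
3. Assemble the new peptide around the enzyme exactly as before, with a free-enzyme sample alongside.
4. Harvest the fibers and divide their total activity by that sample's total activity.

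Provided that recovery stays close to its present value, you can use either peptide lot, and there is no need for an extra purification.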